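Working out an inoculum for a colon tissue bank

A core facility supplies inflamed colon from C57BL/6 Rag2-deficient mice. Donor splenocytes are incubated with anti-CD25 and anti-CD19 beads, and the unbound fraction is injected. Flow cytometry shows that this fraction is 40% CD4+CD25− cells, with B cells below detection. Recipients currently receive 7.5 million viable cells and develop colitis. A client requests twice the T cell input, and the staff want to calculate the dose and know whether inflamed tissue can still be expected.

The usual approach is to scale the total cell number and expect equal or faster disease, since the proportions stay fixed. Its flaw is that regulatory T cells (Tregs) are rebuilt after transfer, in a way that depends on absolute numbers. Whether that matters here follows from how the colitis arises.

1. Transferred conventional CD4 cells expand in a host without mature lymphocytes and respond to gut microbes. They inflame the colon unless enough regulation develops.
2. Some of them convert into Tregs. Conversion can support protection when three things coincide: a conventional pool of around 6 million, B cells, and residual CD25−Foxp3+ cells. Ten million B cells and residual cells at about 1% of CD4 cells are sufficient. This is why 40 million splenocytes depleted only of CD25 can leave mice healthy when 20 million cause disease.
3. For any subset, the number delivered is n = N × f, where N is the viable total and f is its fraction. The current CD4 dose is 7.5 million × 0.40 = 3 million. The requested 6 million requires N = 6 million ÷ 0.40 = 15 million.
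4. That dose meets the T cell condition, and some Foxp3+ cells presumably remain. However, the anti-CD19 beads have made the B cell fraction effectively zero. Doubling it still gives effectively zero, and the hosts supply no mature B cells.
5. Converted Tregs need B cells to accumulate, so a required component is missing. Ordinary scaling therefore holds for this preparation.

Inject 15 million viable cells and expect colitis. Keep the routine check of each depleted batch. As with any dose change, run the first recipients beside the established dose, since timing varies between colonies. Weigh them regularly, apply the usual humane endpoints, and verify inflammation in sections at about day 28 before releasing tissue.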